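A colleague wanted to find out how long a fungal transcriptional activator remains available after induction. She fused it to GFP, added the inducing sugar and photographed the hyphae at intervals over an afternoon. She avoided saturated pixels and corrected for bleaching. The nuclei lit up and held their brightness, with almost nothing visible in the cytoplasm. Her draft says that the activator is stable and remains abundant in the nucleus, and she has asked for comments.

Treating nuclear brightness as protein amount is routine, but it assumes that each glowing GFP is still attached to an activator. GFP resists proteases and can survive the destruction of its partner. The dark cytoplasm does not settle the matter, because in Trichoderma reesei, at least, free GFP seems to leave nuclei poorly. Her activator could be disappearing behind a constant signal.

The claim needs a Western blot matched in time to the images. I would ask her to repeat the experiment as follows.

1. Test both tag orientations for complementation of a deletion strain, and use one that works.
2. Freeze biomass immediately after each imaging session, and extract it cold with protease inhibitors.
3. Load about 20 µg per lane and probe with anti-GFP, keeping everything from the fusion down to free GFP at about 27 kDa.
4. Include an untagged strain, a much smaller load of a GFP-only strain, and a stable fusion to reveal breakdown during extraction. Image the GFP-only strain to see whether GFP equilibrates between nucleus and cytoplasm.
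5. From unsaturated bands, calculate the loading-normalized full-length signal and the intact fraction, which is full-length signal divided by the sum of all GFP-specific bands.

If that fraction stays high, her images are a reasonable proxy. If it falls, she should take abundance from the full-length band and blot nuclear fractions for any specifically nuclear claim. Target-gene transcripts provide a cross-check. To test stability, she can add cycloheximide, starting around 50 µM, and see whether the band fades faster than the fluorescence.

The evidence for this effect is qualitative, breakdown inside nuclei is inferred, and some fusions stay intact, so hers needs its own test. Until then, the draft should say that nuclear GFP fluorescence persisted, while the amount of intact activator is undetermined and could have fallen.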